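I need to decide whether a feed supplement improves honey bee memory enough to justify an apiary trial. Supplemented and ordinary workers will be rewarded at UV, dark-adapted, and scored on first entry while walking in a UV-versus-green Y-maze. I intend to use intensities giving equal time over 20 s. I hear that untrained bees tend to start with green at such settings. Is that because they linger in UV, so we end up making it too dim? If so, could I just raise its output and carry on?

Your explanation is possible, but it has not been established. The effect itself is something to count on: time-matched UV gets about a third of first choices and, when both colours are new, overtakes green about halfway through.

In favour of your idea, bees leave UV less often than green when each is shown alone. Against it, they enter that same supposedly dim UV fastest when it is alone. They may instead process UV differently when comparing colours. Raising its output is therefore only the first thing to try, and it could leave them spending too long there.

Your decision can be made without settling the cause. Against 50:50, bees that moved from one third to one half choosing UV would appear to have learned nothing, and a supplement that merely altered colour preference could appear to improve memory. Here is how I would proceed.

First, commit to first entry and a fixed trial length. Keep green constant, try several UV levels with untrained bees, and choose the level closest to an even split of entries.

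Next, repeat that setting in 70 to 100 new bees, which is enough to detect a 2:1 bias. Look at first choices and at occupancy through the trial separately, and note any imbalance that remains.

Then run four groups, with trained bees and controls on each diet. This is the part that matters most. Controls must get the same light presentations without the reward pairing, because brief exposures alone reduce time in a familiar colour relative to a new one.

Finally, calculate the learning gain on each diet as the trained fraction entering UV first minus the control fraction. Subtract the ordinary diet's gain from the supplement's, and calculate a confidence interval. Go to the apiary if that difference is clearly positive and large enough to be worth the cost.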